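Field spectrometers are meant to gauge a crop's thirst from reflected light. Yet two units with different optics can each repeat beautifully and still disagree, possibly because of stray light and background detector signal. Repetition cannot expose an error that every reading shares.

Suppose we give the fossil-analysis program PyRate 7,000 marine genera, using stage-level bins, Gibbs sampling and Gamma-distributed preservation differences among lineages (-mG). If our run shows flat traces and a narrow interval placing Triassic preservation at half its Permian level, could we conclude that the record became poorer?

That interval comes entirely from one run, so it omits whatever changes between runs. The run is our spectrometer, and its samples are the repeated readings. On large datasets, Gibbs sampling with -mG can produce stable-looking runs with very different preservation rates, probably because each explores only some of the plausible solutions. The decline could be exaggerated, understated or imaginary.

Unlike an instrument's offset, this cannot be calibrated away. Drop -mG, without which Gibbs estimates almost match those of the standard Metropolis-Hastings sampler, and state that lineage differences are ignored. Run ten replicates with fossil ages redrawn within their uncertainties, and overlay their rates stage by stage. Claim a decline only if they agree.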